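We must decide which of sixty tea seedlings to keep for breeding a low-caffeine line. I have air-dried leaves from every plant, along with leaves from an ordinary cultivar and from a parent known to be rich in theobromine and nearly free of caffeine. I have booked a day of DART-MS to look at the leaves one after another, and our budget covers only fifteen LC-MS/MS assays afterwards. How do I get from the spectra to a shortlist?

Your shortlist depends on each spectrum belonging to one plant. A dried leaf held bare in the hot gas can scorch and shed into the inlet, much as powder does. Debris from a caffeine-rich plant could then make you discard the very seedling you want. Run the leaves inside filter paper, which traps fragments while letting desorbed alkaloids out.

1. Put on gloves and fold a 7 cm disc of qualitative cellulose paper (80 g/m²) in half, then in half again. Make a fresh cone for every run.
2. Settle 10 mg of leaf into the point and close the cone by clamp pressure alone.
3. Leave 3 cm between source outlet and inlet. Fix the loaded point on the central gas axis, with the holder clear of the stream and a height stop to reproduce the position. A printed plastic frame with an open window works, whereas an ordinary clamp is untested.
4. Begin in positive mode with helium at 3 L/min and 350 °C, a 50 V grid and a 30-second exposure. Going beyond 400 °C or one minute may damage leaf and paper.
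5. Treat those settings as provisional. Run both reference plants in triplicate, adjusting height and temperature until the weakest ion you need reliably exceeds a signal-to-noise ratio of 3.
6. Record an empty cone at each setting and after every strong sample. Evidence for cleanliness is largely visual, so check these blanks for caffeine as well as looking for debris and scorching.
7. Score caffeine near m/z 195.088 and theobromine near m/z 181.072. Shortlist plants that resemble the low-caffeine parent, and repeat any showing neither ion, since the cone may have been misplaced.

The screen is qualitative, and paper can cut weak signals to roughly a third. A missing caffeine peak therefore earns a plant one of your LC-MS/MS assays, and those assays should decide which plants you breed.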